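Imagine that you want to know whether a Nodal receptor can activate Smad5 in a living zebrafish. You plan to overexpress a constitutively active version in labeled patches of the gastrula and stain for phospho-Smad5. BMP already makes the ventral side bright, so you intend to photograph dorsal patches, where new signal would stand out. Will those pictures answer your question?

Consider what you would miss by doing that in a fly. Activated Baboon boosts phospho-Mad in cultured cells overexpressing Mad. Put it in the larval wing pouch and the normal gradient disappears, probably through sequestration of a partner shared with BMP receptors. You cannot see such a loss in a region that was already dark.

To find out whether your fish receptor does this too, go ventral. Measure labeled cells relative to unlabeled neighbors at the same position in the gradient. Stain label-only embryos in the same session, and use BMP receptor knockdown to show what inhibition looks like. If your ratio falls, you have an inhibitor of BMP signaling on your hands.

Now ask separately what the receptor can make. Baboon produces abundant phospho-Mad in tissue once its preferred substrate is depleted. So deplete Smad2, with and without your construct, and repeat with the BMP type I receptors knocked down. Credit your receptor with any signal that requires the construct and survives that last knockdown.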